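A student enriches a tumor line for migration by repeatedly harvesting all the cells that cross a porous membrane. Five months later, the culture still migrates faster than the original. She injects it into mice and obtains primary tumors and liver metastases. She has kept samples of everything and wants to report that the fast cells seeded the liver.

Question 1. Does lasting migration justify her claim?

No. A fast-migrating culture can retain many parental-like cells, which may produce nearly all its lesions.

Question 2. What should she measure?

She needs a heritable marker distinguishing the populations, such as DNA content backed by copy number. She should compare the selected population's fraction in the inoculum with its fraction among tumor cells in each lesion.

Question 3. What may she then claim?

She may credit only the populations recovered. Without those measurements, the cells that seeded the liver remain unidentified.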